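A researcher testing spinally injured rats would naturally assume that zero seconds on a rotating rod means no motor ability. Yet many rats simply don't try. The score requires willingness too, so it understates recovery.

Likewise, an enzyme that activates amino acids can look dead in an isotope exchange assay, probably because the signal requires a reverse reaction that it barely performs. Trapping the forward product reveals its activity. Both tests demand more than the ability being studied.

**Exercise**

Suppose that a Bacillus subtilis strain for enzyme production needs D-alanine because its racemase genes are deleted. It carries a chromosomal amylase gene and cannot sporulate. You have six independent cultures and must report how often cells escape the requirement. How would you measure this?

**Solution**

Escape corresponds to motor ability or enzyme activity. Surviving on agar is the added demand, like willingness or the reverse reaction. D-alanine builds the wall, so marginal escapees might burst and make containment look too good. Unlike a reluctant rat, they can't be watched failing, so we need a second assay, as with the enzyme.

In E. coli, LB yields roughly tenfold fewer D-alanine escapees than osmoprotective agar. In Bacillus, undercounting is a suspicion to test. Plate each washed culture on LB and on brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate. Restreak colonies on their own medium, and divide by viable counts on that medium supplemented with D-alanine. Report both frequencies, and base the claim on the higher.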